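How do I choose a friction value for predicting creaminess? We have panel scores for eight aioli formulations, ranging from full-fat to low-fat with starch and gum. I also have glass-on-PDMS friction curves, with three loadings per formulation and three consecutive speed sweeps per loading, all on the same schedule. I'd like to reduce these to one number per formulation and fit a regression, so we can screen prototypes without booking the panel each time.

A regression on one averaged curve per aioli would mix different states of the product and could misrank your prototypes. Each sweep works the sample further, and thickened low-fat recipes can lose more friction than full-fat ones. Deleting sweep 1 as running-in may remove most of that contrast.

Build your predictors first. At every speed, average the three loadings separately for sweeps 1, 2 and 3, giving three curves per formulation. Include the low-speed peak. Check that high initial friction reappears with fresh aioli on cleaned, used pins, because a drop confined to new pins suggests surface conditioning.

Next, correlate creaminess with friction across the eight formulations at every speed, separately for each sweep, and plot r against log speed. Choose a sweep and speed region where the relationship is consistent, and fit your line there. A later sweep may win, as none is established as the best model of the mouth.

With eight related recipes and so many correlations, an impressive r can be luck. Fix your choice and test it on new formulations before skipping any panels.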